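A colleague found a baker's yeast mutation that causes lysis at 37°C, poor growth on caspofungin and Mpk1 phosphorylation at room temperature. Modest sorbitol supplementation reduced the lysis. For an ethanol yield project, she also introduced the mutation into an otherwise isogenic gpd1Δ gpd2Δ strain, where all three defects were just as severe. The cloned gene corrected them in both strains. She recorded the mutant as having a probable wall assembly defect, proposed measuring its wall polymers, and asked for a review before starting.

Her interpretation is reasonable, and the work should proceed. This combination of traits points to the wrong process when cells overproduce glycerol or cannot release it. Pressure then rises inside the cell, Mpk1 signals for reinforcement, and heat or caspofungin overwhelms a wall that may already be fortified. In such a mutant, shutting down glycerol synthesis relieves the symptoms.

Her ethanol strain already answers that question. It lacks both Gpd1 and Gpd2, so neither enzyme is available to cover for the other, yet the mutation does just as much harm. Glycerol buildup therefore cannot be driving these defects. Complementation ties them to her gene in that background too. Export assays and crosses to fps1Δ would not change the next step.

She should grow the mutant, its parent and the complemented strain at a permissive temperature, isolate their walls, and compare glucan, mannan and chitin per unit of cell dry mass. The word "probable" should stay in her record until she has evidence of which assembly step is affected.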